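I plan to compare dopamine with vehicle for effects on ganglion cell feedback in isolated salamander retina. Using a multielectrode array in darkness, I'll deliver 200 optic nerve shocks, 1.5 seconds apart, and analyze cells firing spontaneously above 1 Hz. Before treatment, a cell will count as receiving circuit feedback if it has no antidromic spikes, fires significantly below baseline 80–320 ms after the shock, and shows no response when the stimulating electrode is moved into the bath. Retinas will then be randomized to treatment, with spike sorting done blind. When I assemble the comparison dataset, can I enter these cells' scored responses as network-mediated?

The label would be wrong if a cell passed all three criteria while its firing fell for a reason involving no other neuron. The obvious route is its own antidromic spike followed by an afterhyperpolarization, but cells with those spikes are excluded.

Could I be missing such a spike in the shock artifact or the population volley? Salamander ganglion cell axons conduct slowly, so a few millimetres of travel should take several milliseconds or more, generally clearing a brief artifact. Overlapping waveforms could hide some spikes, but an antidromic response recurs at a fixed latency, and I have 200 chances to see it. To fool me, it would have to escape detection almost every time and also suppress firing 80–320 ms later. That is far beyond refractoriness, and strong, slow intrinsic suppression usually takes a train of spikes. The combination might affect an occasional unit but is unlikely to produce the population.

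Current spreading directly to the retina is another route, and the bath control addresses it. Moving the electrode changes the field somewhat, but direct polarization by a brief pulse should decay with the membrane time constant, making it a poor explanation for such late suppression anyway. Darkness removes any time-locked visual input.

Chance dips also seem a minor concern. Even at 1 Hz, 200 windows of 240 ms give about 48 expected spikes, enough to resolve substantial suppression. A few false positives may enter and regress toward baseline, but selection precedes randomization, so that should affect dopamine and vehicle alike. More than a second separates the window from the next shock, and lingering inhibition would tend to lower the baseline and make my test conservative.

What remains is delayed suppression that requires stimulating the nerve, in a cell that was not itself driven. That implies input from other cells, and calling it network-mediated doesn't commit me to particular synapses or gap junctions. I see little risk of misclassification, so I'd enter the responses as network-mediated and proceed as planned.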